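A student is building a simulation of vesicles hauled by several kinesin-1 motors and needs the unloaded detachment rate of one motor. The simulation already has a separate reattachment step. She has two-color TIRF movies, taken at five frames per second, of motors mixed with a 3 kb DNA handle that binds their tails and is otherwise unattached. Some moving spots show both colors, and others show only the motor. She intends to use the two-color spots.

**1. Drag on the handle is tiny. Can she use the reciprocal of its mean run time?**

That would probably underestimate detachment. The handle diffuses slowly, keeping a released motor close enough to rebind between frames. Runs merge and can look roughly 35-50% longer while remaining exponential. Her simulation would then count reattachment twice.

**2. What rate should she enter?**

She should use 1/τ_bare from the motor-only spots. She should fit the two groups separately with the same minimum duration, check that long runs are not truncated, and bootstrap their ratio. Assuming brief gaps and unchanged intrinsic detachment, τ_DNA = τ_bare/(1 − p), where p is the chance that the handle turns an escape into rebinding. A ratio of 1.5 would mean p is one third.

**3. How can she test this explanation, given that direct evidence is lacking?**

She should confirm equal velocities and no microtubule binding by DNA alone. Shorter handles or higher salt should lower the ratio. The factor does not transfer to taut, anchored handles, where detachments show as backward slips.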